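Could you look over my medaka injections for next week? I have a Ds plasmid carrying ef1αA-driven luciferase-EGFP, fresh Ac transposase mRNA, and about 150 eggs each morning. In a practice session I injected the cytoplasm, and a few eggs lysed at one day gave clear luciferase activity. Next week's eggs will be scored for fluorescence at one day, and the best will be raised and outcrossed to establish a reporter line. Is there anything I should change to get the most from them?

Keep injecting the cytoplasm. That site sacrifices yield when the product is a one-day whole-egg lysate, because protein made outside the embryo then counts, and an ef1αA plasmid gives severalfold more activity from the yolk. Your eggs, however, will become breeding adults. The construct has to reach cells that form the germline, and material passes poorly from medaka yolk into the embryo. The standard procedure is right for you.

1. Collect eggs soon after spawning, remove the attachment filaments, and work in small batches so that you inject at the one-cell stage.
2. Prepare the plasmid and Ac mRNA with RNase-free reagents and hold the mix on ice. Keep your practice concentrations if survival was good. Otherwise, 10 ng/µL plasmid and 100 ng/µL mRNA make a reasonable starting point.
3. Set the eggs in agarose grooves and turn each so that its cell faces the needle.
4. Enter the cytoplasm and deliver the same small volume you used in practice, taking care not to pass through into the yolk.
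5. Incubate at 28°C and remove dead eggs daily. Keep some uninjected siblings so that you can distinguish injection damage from a poor clutch.
6. Score fluorescence at one day, then look again when the body is well formed. Choose normally shaped embryos with widespread signal in their own tissues. A bright yolk alone is no reason to keep one.
7. Raise plenty of candidates, since injected fish are mosaic and only some will transmit the construct.
8. Cross each adult to wild type and screen several clutches for fluorescent offspring. Maintain the descendants of different founders separately, as their insertions will differ.

Your practice lysate shows that the construct makes working luciferase, and there is no need to maximize that reading. Judge success by the number of founders that pass on the reporter.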